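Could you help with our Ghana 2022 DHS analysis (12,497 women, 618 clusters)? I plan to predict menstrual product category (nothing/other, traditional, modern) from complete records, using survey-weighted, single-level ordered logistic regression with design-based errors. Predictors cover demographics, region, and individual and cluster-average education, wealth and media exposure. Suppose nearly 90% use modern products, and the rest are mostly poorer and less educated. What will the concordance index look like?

Think of the concordance index as responding only to order. Among pairs of women in different product categories, it counts how often the woman in the higher category gets the higher predicted score. Having nearly 90% in one category doesn't inflate it, because pairs within a category are excluded. If your predictors carried no information, you would get about 0.5, even though labelling everyone modern would be nearly 90% accurate. With roughly 1,250 or more women outside that category, overfitting a few dozen coefficients should add only around 0.01.

Shared local influences, such as shop access or custom, could hide some signal, since you have no cluster random effect. To spoil the ranking, they would have to be strong and largely unrelated to your predictors. Yet region and cluster-average wealth, education and media exposure should capture much of that variation. Omitting a random intercept mainly shrinks coefficients towards their population-average values, which leaves the ordering nearly unchanged, and your design-based errors handle clustering for inference. A multilevel model could score higher by using each sampled cluster's own outcomes, but that advantage would mostly vanish in new clusters.

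The ordering of the two minority categories could also blur things, because women reporting nothing/other may be no poorer than those using traditional products. However, pairs between those two groups make up at most about 3% of the comparable pairs. Even chance ranking there would cost only around 0.01, so the index mostly measures modern versus everything else.

You should see a concordance index well above chance, roughly 0.75 to 0.85, with about 0.8 my best guess. The exact value depends on how sharply wealth and education separate the groups, and the many poorer women who do use modern products will keep it well short of 1. Your single-level model is suitable for this. Calculate the index with the survey weights and report it as good discrimination, chiefly between modern and non-modern use.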